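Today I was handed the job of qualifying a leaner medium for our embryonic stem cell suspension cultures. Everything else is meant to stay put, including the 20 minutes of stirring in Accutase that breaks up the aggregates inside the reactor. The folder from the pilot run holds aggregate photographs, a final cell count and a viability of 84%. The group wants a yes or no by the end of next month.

What does that 84% describe? It covers only cells intact enough to count. Half the culture could have lysed during stirring and I might see the same figure. I need to know how many cells were there beforehand.

So I'll pull 3 mL from a fully suspended spare culture, spin it down, and digest it in 1 mL Accutase for 20 minutes at 37°C. It gets a flick every five minutes and pipetting only at the finish. The mean of three counts, divided by three and multiplied by the milliliters left in the reactor, is my expected total. My actual harvest over that total is recovery. Repeated runs in our current medium will tell me what is normal.

If it comes up short, I'll be tempted to blame overdigestion. But the tube will have sat in enzyme just as long, so my first suspect should be shear sensitivity in the new medium. That is only a hypothesis, which I can probe by stirring more slowly.

My yes requires three consecutive reactor passages with steady recovery, expansion and morphology.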